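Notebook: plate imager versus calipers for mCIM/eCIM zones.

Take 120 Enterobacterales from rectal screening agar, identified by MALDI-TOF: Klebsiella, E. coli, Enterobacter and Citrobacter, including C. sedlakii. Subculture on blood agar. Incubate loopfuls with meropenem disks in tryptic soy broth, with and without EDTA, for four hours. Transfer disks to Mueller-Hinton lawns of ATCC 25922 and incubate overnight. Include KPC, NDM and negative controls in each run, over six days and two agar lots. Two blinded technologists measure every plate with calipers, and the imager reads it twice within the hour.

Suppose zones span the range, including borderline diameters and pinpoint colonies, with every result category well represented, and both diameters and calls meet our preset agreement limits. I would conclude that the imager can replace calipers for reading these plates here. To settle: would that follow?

What would have to go wrong for the imager to pass this comparison and then misread routine plates? We would need either an error hidden by the agreement or a kind of plate that the study never presented.

The biology offers some candidates. Citrobacter sedlakii carries its own class A beta-lactamase, and Enterobacter with abundant AmpC can occasionally give a misleading mCIM result. An isolate with both a serine carbapenemase and a metalloenzyme can also defeat the EDTA comparison, while the KPC and NDM controls look perfect. But those effects change how much meropenem remains in the disk, and both reading methods then face the same zone. They would matter if we claimed to identify carbapenemases correctly, whereas we claim only that one measuring tool can replace another. The same reasoning disposes of an occasional MALDI-TOF misidentification.

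Could the species mix create an optical problem? The lawn is always ATCC 25922 on Mueller-Hinton, so the edge being measured comes from the same organism throughout. Test organisms carried over on the disk may grow nearby, but that happens on these study plates as it would in routine use. Pinpoint colonies are a sharper concern, because overlooking them can change a call. However, they are represented here, and the calls agree as well as the diameters.

Might easy plates be flattering the result? We have borderline zones and every category well represented, so agreement does not rest on obvious extremes. Agreement on calls also tests whether errors in two diameters upset the eCIM difference. Two blinded technologists guard against one person's reading habits, repeat imaging checks repeatability, and six days with two agar lots sample ordinary local variation.

None of these risks holds up against the design and the stated results. I'm confident that the conclusion follows, limited as it is to reading these plates in this laboratory, and the risk of a hidden reading error looks low. We can go ahead as planned.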